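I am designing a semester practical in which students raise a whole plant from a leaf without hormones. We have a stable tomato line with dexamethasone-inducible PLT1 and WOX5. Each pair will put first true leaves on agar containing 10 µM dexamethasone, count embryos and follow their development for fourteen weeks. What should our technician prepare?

Ask for plates without dexamethasone or hormones, plus alginate beads to carry the inducer. On your proposed agar, students would watch leaves fill with globular structures that go no further. A bead induces just a patch, whose few embryos can grow into plants.

Have the technician drop 10 µl volumes of sterile 1.6% alginate into 1% calcium chloride, equilibrate the beads in medium, then steep them in medium with 10 µM dexamethasone. Students place one on each leaf's upper face and later transfer cotyledonary embryos to plain plates. Yields are uncertain, so rehearse before term.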